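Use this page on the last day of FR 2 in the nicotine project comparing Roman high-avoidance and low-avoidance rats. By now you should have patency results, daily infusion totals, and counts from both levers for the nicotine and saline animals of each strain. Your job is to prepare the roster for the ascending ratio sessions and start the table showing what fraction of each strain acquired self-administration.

Labs commonly drop every rat lacking a lever preference today, which can exaggerate strain differences by discarding slow discriminators.

1. Set the intake threshold at the upper 95% confidence limit of each strain's concurrent saline mean, because fixed cutoffs ignore drug-free pressing.
2. Roster all patent rats above it, since preference may appear only when nicotine costs more.
3. Count those newly reaching 2:1 active to inactive, over a predetermined escalation window, as late acquirers, even if price has reduced their intake.
4. Tabulate results with and without them, because evidence for this practice is still slight.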